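A negative PCR from a sheep's nasal swab is easily mistaken for an uninfected sheep. Yet the extract can contain enough inhibitory material, possibly background DNA, to conceal a respiratory mycoplasma. Diluting it tenfold can reveal carriers that the undiluted extract misses.

Vaccine testing has a related difficulty. The preservative thimerosal follows the sample onto an antibody assay plate and lowers the signal, possibly by damaging the assay's proteins. In both cases, the reading depends on what arrives with the substance being sought.

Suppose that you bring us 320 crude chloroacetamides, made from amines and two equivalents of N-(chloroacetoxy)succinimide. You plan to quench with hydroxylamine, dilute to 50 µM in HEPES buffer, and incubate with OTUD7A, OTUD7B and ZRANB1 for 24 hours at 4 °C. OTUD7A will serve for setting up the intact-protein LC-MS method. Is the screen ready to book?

We would first ask what else enters the wells, since nothing is purified away. Like the preservative, your quencher is added for a good reason and then stays for the measurement. Like the swab's inhibitor, it can hide true positives. OTUD7B and ZRANB1 can lose their protein signal with hydroxylamine, possibly through destabilisation, although OTUD7A tolerates it. Your setup could therefore look excellent while two screens yield nothing readable. Don't count on dilution as in PCR, because no safe hydroxylamine concentration is known.

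Before booking, please incubate every protein under full assay conditions with DMSO, hydroxylamine alone, and amine-free reaction mixture with and without quench. We will compare absolute signal, mass and adducts. Keep the quench where signal survives. Where it falls, omit the quench, provided that the unquenched blank leaves most protein unmodified. Reserve reagent-only wells to measure chloroacetylation, which adds about 76 Da per event, exclude compounds that label more than once, and bring hits back purified for confirmation.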